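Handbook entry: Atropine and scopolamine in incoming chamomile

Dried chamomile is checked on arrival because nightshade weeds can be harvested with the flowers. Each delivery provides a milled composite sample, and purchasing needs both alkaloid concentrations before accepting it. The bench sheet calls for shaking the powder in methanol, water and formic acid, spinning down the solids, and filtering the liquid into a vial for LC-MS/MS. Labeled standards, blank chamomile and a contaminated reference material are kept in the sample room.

Most analysts would simply use the aqueous solvent as written, and that is correct here. Water becomes a concern in citrate-buffered QuEChERS, where charged tropane alkaloids probably remain in an aqueous layer that is thrown away. This extraction has only one liquid phase, so no such layer exists.

1. Weigh 2 g of powder and add the labeled standards, so that they follow the analytes throughout.
2. Add 20 mL of methanol, water and formic acid (75:25:0.4 by volume). The protonated alkaloids dissolve readily in this mixture.
3. Shake for 30 minutes to let the solvent penetrate the plant fragments.
4. Centrifuge for five minutes and filter the supernatant, because particles can block the column.
5. Inject with calibrants and quantify by the ratio to each labeled standard, which compensates for ion suppression by chamomile.
6. Include the blank and the reference material to reveal contamination or incomplete extraction. When both pass, send the concentrations to purchasing.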